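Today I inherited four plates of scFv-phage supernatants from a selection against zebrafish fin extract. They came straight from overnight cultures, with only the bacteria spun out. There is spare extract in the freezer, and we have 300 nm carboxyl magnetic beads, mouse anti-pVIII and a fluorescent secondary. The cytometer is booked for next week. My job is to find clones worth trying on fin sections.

Phage yield can differ enormously between wells, and some phage will cling to beads whatever they display. If I wash and then stain, those stuck particles meet plenty of antibody, and I may simply pick my best producers.

So I should add the primary while the free phage are still there. They probably soak up surplus antibody and take it away in the later wash. That mechanism is unproven, and experience with this order is narrow, so I need to check it on fin extract.

First I'll couple the extract covalently and verify the coating with antibodies against known fin proteins. Then I'll run phage lacking scFv from 10^8 to 10^10/mL, with and without an early wash, and keep whichever order gives the flattest, least variable background. One threshold has to serve every well. I'll borrow a known binder if I can, since competition could dim real signal too.

Assuming the check favours leaving the phage in, I'll do this:

1. I'll combine 100 µL of supernatant with 40 µL of beads bearing about 200 ng of protein and leave them overnight at 4°C.
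2. I'll add anti-pVIII to 1 µg/mL directly, with no spin, wash or buffer change, and shake for an hour at room temperature.
3. I'll pellet at 8,000 × g for 10 minutes, adjusting for what our plates tolerate, discard the liquid and wash once in PBS.
4. I'll stain with anti-mouse secondary at about 4 µg/mL and take the geometric mean of 10,000 events.
5. I'll divide by the average of the control series and flag ratios of two or more, an arbitrary but usable line.

Raising the primary concentration could undo the benefit, so that would mean repeating my check. Brightness will still reflect yield, display and antigen abundance, so I'll titre and sequence the hits before confirming them on sections.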